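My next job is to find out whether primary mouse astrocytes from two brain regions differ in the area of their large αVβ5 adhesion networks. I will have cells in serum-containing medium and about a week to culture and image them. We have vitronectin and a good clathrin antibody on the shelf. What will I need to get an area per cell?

Most people would coat with vitronectin, wait a day or two and threshold the clathrin. I could lose the networks twice that way. In serum-grown C2C12 myoblasts, roughly 80% of their area has no clathrin, so the threshold would pick out only patches. A brief culture might also end before they form. Myoblasts have them by around day ten on vitronectin, possibly much sooner, and within one to three days on fibrillar collagen I, though that is not a matched comparison.

Astrocytes do make networks, but I can't borrow the myoblast timetable. For each region, I'll divide one batch, with no β5 overexpression, between the two coatings at equal density. Then I'll score the fraction of cells with networks at 24, 48 and 72 hours. Collagen is my best bet.

I'll draw boundaries around interconnected structures that contain αV and stonin1 and lack vinculin. Shape matters because stonin1 also labels plaques and retraction fibers. Clathrin gets its own measurement inside those boundaries. I'll run the time course first, then use one coating and fixation time for both regions.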